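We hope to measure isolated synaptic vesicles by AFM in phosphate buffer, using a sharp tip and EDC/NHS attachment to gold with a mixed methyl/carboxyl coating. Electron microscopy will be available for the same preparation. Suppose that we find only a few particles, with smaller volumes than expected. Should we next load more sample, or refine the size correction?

Both options keep the same contact between a fragile object and its support. If that contact destroys some objects or passes them over, adding more just supplies more of the same biased remainder.

Your coating flattens exosomes, probably through hydrophobic contact and direct anchoring, and roughly halves their volume-equivalent diameter, possibly through breakage or selective binding. Synaptic vesicles are smaller, so this is only a suspicion for them, but you could end up sizing scraps.

I would try another surface, since no volume formula restores absent vesicles. With exosomes, poly-L-lysine/glutaraldehyde mica gives more numerous and taller particles, polycation notwithstanding. Apply 0.01% poly-L-lysine, 0.2% glutaraldehyde and your vesicles in turn, for 30 minutes apiece with PBS rinses. If the gold is at fault and mica helps, sizes should move towards your electron microscopy values. Keep the surface that agrees better.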